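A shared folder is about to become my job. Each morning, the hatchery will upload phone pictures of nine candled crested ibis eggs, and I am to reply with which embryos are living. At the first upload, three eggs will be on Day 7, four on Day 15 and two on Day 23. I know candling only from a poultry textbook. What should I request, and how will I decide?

The textbook would have me hunt for veins and blood rings. With ibis pictures, that skips a strong cue: how sharply the air cell is bounded when seen from the blunt end. Sharp favors alive, and blurred favors dead or infertile once the egg is old enough. That gets my first look.

I'll request daily views of both ends, taken in darkness with a lamp that gives off no heat, in less than 3 minutes. I also want reference images beside me for Days 6–24. For every egg I'll write down its age, the air-cell edge, any vessels and the shadow at the sharp end. A shadow that is dark throughout and distinctly edged is another point for life.

My three groups need different readings. The Day 7 eggs are only entering the period, Days 7–12, when the edge sharpens. Blur there won't establish anything, and it is too soon to expect vessels. I'll follow them into Day 13.

The Day 15 eggs should have a sharp edge, and they are within the vessel window of about Days 13–20. Vessels will help tell me that an egg was fertile. They add no clear information about survival beyond the other features, although the estimate behind that is imprecise. So a blurred edge gets flagged even if I can find a vein.

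By Day 23, vessels are regressing, so I'll lean on edge and shadow. Routine candling of those two ends after Day 25.

I won't wait for a blood ring to raise a concern, since ibis embryos also die without a distinct one, going by informal observation.

As a beginner I should expect to be wrong about once in five or six calls. My reply will therefore say "appears alive", "too young" or "candle again". For that last group, I'll ask the hatchery to keep incubating and check the next morning for arrested growth, shifting shadows and fluid entering the air cell on tilting, before anything is thrown away.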